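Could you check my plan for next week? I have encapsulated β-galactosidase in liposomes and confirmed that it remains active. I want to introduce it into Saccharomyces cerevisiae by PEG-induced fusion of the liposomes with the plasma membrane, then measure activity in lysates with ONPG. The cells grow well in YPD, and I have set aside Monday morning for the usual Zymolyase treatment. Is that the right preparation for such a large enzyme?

A quick run on undigested cells would make your liposomes look ineffective when they had simply never reached the membrane. Wall removal is wasted effort when the peptide Xfect carries the enzyme, because intact yeast take it up about equally well. Your delivery depends on membrane fusion, which requires direct contact, so proceed as planned. Digest log-phase cells with Zymolyase in about 1 M sorbitol, confirm that an aliquot lyses in water, and wash gently. Then add liposomes and PEG, maintaining osmotic support throughout.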